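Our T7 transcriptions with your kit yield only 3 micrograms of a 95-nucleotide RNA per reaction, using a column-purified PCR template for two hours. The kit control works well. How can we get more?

Start by running the reaction overnight with about 2 pmol of template per 20 µL, which is roughly 150 ng of a 120 bp product. Short RNAs need many more rounds of initiation to give the same mass, so conditions that suit the long control often fall short. Incubate at 37 °C in a thermocycler with a heated lid, include RNase inhibitor, and use the manual's short-transcript recipe if it has one. Assemble at room temperature, because spermidine can precipitate DNA on ice.

If that doesn't give you tens of micrograms, check these in order:

- The RNA may be lost during cleanup. Some columns retain little below 200 nucleotides, and lithium chloride is unreliable at this size. Use a small-RNA column, or precipitate with 0.3 M sodium acetate, three volumes of ethanol and glycogen.
- Initiation may be poor. T7 polymerase strongly prefers to start with G, ideally two, and benefits from five or more base pairs upstream of the promoter. A new forward primer fixes both, provided your RNA can tolerate any added Gs.
- The template may carry guanidine or ethanol from the column, or RNase. Ethanol-precipitate it and wash with 70% ethanol, extracting with phenol-chloroform first if you suspect RNase.

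One experiment will separate these. Transcribe your template, the control, and both together, then treat with DNase and run them on an 8% urea gel, including equivalent amounts of your RNA before and after cleanup. A strong band that fades after cleanup means poor recovery. If your template sharply reduces or smears the control RNA, it is contaminated. A weak band alongside a healthy control points to the template design.

Judge yield from the gel or an RNA dye assay, since leftover nucleotides inflate absorbance readings. If the sequence just transcribes poorly, scale up to 100 µL and gel-purify the full-length band.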